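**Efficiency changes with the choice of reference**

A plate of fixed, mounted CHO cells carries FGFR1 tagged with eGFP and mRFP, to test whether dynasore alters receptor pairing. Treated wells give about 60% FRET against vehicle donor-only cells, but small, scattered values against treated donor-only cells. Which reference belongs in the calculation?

Such numbers arise when fluorescent dynasore outlasts fixation and rinsing, adding its fast decay to eGFP's. Neither reference works: the vehicle one counts drug light as FRET, while the treated one contains a different proportion of that light. Process untransfected cells with and without dynasore, then divide their difference in counts by the total in expressing cells. A share near 15% can imitate 10% FRET. Check acceptor anisotropy under polarised donor excitation too, since true transfer lowers it. If the bias rivals your effect, repeat using dynamin knockdown.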